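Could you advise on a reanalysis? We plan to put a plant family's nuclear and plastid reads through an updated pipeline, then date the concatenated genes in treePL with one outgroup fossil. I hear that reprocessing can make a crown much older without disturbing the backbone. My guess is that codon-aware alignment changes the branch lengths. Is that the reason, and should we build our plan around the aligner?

It could be, but that has not been shown. Revised analysis does make these crowns about 60–75% older in at least one family, yet different genes or dating settings might equally explain it.

Test your idea by aligning a gene subset both ways, including the taxa defining the crown and calibrated nodes, and dating both with identical topology and settings. If the difference exceeds your bootstrap interval, inspect the alignments and try both on everything. Separately vary smoothing, fossil bounds and, where genes are missing, sample completeness. Plan around all these checks, and publish the resulting range.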